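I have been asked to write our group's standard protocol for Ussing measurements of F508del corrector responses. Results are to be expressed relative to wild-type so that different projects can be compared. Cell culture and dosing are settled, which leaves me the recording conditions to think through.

Corrector-rescued F508del current depends on bath phosphate, whereas wild-type current shows no detectable dependence. A plain phosphate-free saline could therefore make our lumacaftor results roughly 2.5- to fourfold lower, even after normalization. I will specify 1.24 mM K₂HPO₄ with 2.4 mM KH₂PO₄ in both half-chambers for every group, lowering KCl to keep potassium constant. I will also rule out sodium-free apical solutions, which eliminate the gain. This has not been widely confirmed, so each project should begin by comparing inhibitor-sensitive currents with and without phosphate.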